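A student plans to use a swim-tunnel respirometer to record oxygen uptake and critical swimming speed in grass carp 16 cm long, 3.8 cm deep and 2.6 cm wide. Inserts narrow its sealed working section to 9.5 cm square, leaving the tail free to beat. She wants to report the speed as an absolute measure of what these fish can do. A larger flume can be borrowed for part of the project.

**1. Will the respirometer give her the speed she wants?**

She should expect it to read low. The fish's cross-section is π × 3.8 × 2.6 / 4, about 7.8 cm², and the section's is about 90 cm², so blockage is close to 9%. At that level, grass carp of this size have a critical speed nearly a quarter below the one they reach at 2%. It is tempting to trust the setup because it satisfies the 10% convention and clears the tail, but the loss occurs with both conditions met. Applying the Bell–Terhune correction makes up only about a fifth of it. A respirometer is still a closed flume, and adding an oxygen probe changes none of this.

**2. What section should she use for an absolute speed?**

She should aim for about 2% blockage. Dividing 7.8 cm² by 0.02 gives 390 cm², so a 20 cm square in the borrowed flume is suitable. It should be six body lengths long, which is 96 cm, with straightened, even flow. Pump flow equals water speed multiplied by section area, so she needs about four and a half times the flow of her original section to reach the same speed.

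**3. Oxygen uptake is easier to measure in a small volume. How can she justify a more compact section?**

She must test it against the 20 cm section. A 14 cm square gives about 4% and is a reasonable first try, although staying under 5% has not been shown to be safe. An even tighter tunnel would be a misleading reference, because 9% and 15% depress speed by similar amounts.

She should decide how large a gap would matter, make both sections 96 cm long and calibrate each one. She then assigns size-matched fish at random, runs the same speed steps at the same temperature, and calculates a confidence interval for the difference in corrected speed. The result measures any gap but cannot say what produces it.

If the interval rules out a gap that matters, she keeps the compact section and correction for this species and size. If it is too wide to decide, she swims more fish. If the compact section is clearly slower, she takes her critical speeds from the borrowed flume.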